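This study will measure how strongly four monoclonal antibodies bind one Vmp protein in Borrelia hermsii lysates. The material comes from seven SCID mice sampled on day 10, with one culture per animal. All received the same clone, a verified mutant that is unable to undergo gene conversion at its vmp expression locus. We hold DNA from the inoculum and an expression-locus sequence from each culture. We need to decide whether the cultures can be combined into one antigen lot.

The cultures will be pooled after routine identity checks.

Harvest time threatens serotype purity when the bacteria can copy silent vmp genes into the expression locus. That process needs no antibodies, so a wild-type clone in SCID mice should be expected to give mostly mixed cultures by day 10. Such material calls for earlier collection and a search for minority variants. Our clone cannot carry out that gene conversion, so this source of mixtures is absent and the day-10 material is suitable.

The analysis will proceed as follows.

1. We will check the quality of each sequence and align it with the inoculum sequence to exclude a labeling error.
2. We will combine the matching, uncontaminated cultures and measure total protein in the lysate.
3. We will confirm the expected Vmp by immunoblot.
4. We will titrate all four antibodies against equal amounts of the lot, subtract background and compare the binding curves.

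Vmp-specific binding will be attributed to the founder protein. No harvest-time pilot, amplicon cloning or deep sequencing is needed.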